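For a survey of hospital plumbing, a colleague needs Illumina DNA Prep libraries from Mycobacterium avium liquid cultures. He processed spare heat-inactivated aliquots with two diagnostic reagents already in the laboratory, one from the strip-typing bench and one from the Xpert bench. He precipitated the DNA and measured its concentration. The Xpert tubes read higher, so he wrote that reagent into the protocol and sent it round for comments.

Choose the reagent by PCR and trial libraries, starting with the strip bench's GenoLyse. Concentration cannot settle this, because Xpert buffer can give generous yields from tuberculosis cultures yet no usable library. GenoLyse, although alkaline and denaturing, can sequence comparably to CTAB after ethanol precipitation and an equal-volume AMPure XP clean-up. Purify it that way, amplify a roughly 600 bp mycobacterial target, and confirm library concentration, size, mapping and depth. Support is slim and does not include M. avium, so run CTAB alongside on a few cultures.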